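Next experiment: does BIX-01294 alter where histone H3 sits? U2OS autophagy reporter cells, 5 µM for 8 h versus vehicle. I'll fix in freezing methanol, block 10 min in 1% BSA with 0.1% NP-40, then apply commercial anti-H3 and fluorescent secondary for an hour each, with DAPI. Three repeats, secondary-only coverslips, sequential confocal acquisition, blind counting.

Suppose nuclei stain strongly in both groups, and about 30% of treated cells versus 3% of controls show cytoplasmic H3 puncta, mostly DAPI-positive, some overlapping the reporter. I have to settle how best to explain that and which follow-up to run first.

Let's begin with what the puncta contain. H3 and DAPI together point to chromatin. Antibody sticking or reporter bleed-through would have to explain most puncta, but neither accounts for the DNA signal, and our controls and sequential imaging argue against both.

Could these be ordinary micronuclei from faulty mitosis? Only roughly a third of U2OS cells would emerge from division within eight hours, so going from 3% to 30% would require most daughters to be affected. That is unlikely to be the main source. Engulfed apoptotic debris is also possible, but it would need substantial death, which should be evident as fragmented nuclei and cell loss.

Our best explanation is therefore that BIX-01294 causes chromatin fragments to leave interphase nuclei, with some reaching autophagic structures. Reporter overlap does not establish that autophagy exports or degrades them, especially as this weakly basic drug may impair lysosomal clearance.

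We should first co-stain for lamin B1 and lamin A/C alongside H3 and DAPI, looking in confocal stacks for chromatin-filled nuclear buds, lamina gaps and lamin associated with the puncta. Live imaging of fluorescent H2B can then confirm release without mitosis, before we test autophagy dependence by depleting ATG5 or ATG7.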